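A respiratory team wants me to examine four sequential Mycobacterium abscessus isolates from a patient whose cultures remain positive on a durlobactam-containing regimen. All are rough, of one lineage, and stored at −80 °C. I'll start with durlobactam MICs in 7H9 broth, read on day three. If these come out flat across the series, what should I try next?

I'd be tempted to move on to drug exposure, but I would have observed the cells under only one set of conditions. A change that shows in one culture format can disappear in another, so a flat series might reflect my assay.

With durlobactam, broth is known to conceal resistance, though why is unknown. Laboratory strains without PonA1 exceed their parent's agar MIC more than sixteenfold, yet stay within one dilution of it in broth. I could be clearing an isolate that has changed greatly.

Next, then, comes agar dilution on 7H10, in doubling steps from 1 to at least 128 mg/L. I'll spot all four isolates and the type strain together and read on day five. A reproducible fourfold rise over the first isolate will count as reduced susceptibility, without predicting treatment outcome. Until then, I'll tell the team that broth cannot exclude resistance.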